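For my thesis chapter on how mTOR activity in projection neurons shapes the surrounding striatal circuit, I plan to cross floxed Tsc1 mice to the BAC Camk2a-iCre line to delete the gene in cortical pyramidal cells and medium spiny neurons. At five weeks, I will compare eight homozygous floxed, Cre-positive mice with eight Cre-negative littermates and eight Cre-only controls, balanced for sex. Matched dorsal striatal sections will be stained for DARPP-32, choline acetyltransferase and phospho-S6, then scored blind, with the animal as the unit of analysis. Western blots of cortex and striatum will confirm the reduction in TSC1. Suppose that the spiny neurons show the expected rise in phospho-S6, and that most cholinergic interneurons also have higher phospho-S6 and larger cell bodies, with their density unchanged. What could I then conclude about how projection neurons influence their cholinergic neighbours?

Higher phospho-S6 and a larger cell body are exactly what you would expect in a neuron that has lost its own Tsc1. So before we read them as a response to the neighbours, we need to ask whether those cholinergic cells still have the gene.

Your design assumes they do, because Camk2a is thought of as a projection neuron marker. But a BAC driver need not follow that pattern exactly, and even weak or brief Cre expression deletes a gene permanently. This line is broadly active in the forebrain, and I think there is a substantial risk that it reaches cholinergic interneurons. Finding little CaMKII alpha or Cre in them at five weeks would not exclude an earlier deletion.

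Several other explanations are well handled. The Cre-only mice cover effects of Cre itself, and blind scoring of matched sections, analysed by animal, makes bias or inflated significance unlikely. Unchanged density argues against small cells dying and leaving the large ones behind. None of that tells us which cells recombined, though. Nor will the Western blot, because cholinergic cells make up only a percent or two of striatal neurons, and TSC1 would fall by much the same amount either way.

A real circuit effect is possible, since phospho-S6 in these interneurons responds to activity. Still, when most of them show both hallmarks of Tsc1 loss, I lean towards direct deletion. You could conclude that this cross raises mTORC1 signalling and soma size in cholinergic interneurons, but you could not yet say that projection neurons caused it.

Before breeding the full cohort, test the Tsc1 locus in those cells in a few Cre-positive floxed animals. I would combine choline acetyltransferase labelling with an in situ probe confined to the floxed exons, alongside Cre-negative tissue. If the enlarged cells retain normal signal, you have a good case for an indirect influence. If they have lost it, the chapter's question needs a driver that spares them.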